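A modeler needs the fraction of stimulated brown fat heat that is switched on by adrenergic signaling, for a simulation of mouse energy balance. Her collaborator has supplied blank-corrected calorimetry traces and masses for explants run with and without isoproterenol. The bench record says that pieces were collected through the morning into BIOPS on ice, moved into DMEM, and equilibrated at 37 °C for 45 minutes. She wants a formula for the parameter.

The morning on ice matters most. Let fresh basal output be B and stimulated output be S. Chilling leaves kB, where k can be about one half despite BIOPS and rewarming, while S survives.

The measured fraction is therefore 1 − kB/S instead of 1 − B/S. A true half can become three quarters, so a depressed baseline resembles excellent responsiveness.

These traces cannot determine k. Remeasure using explants held in nutrient-containing DMEM at 37 °C for at most six hours, where k stays near one. Small losses remain possible, so check k as held divided by fresh basal heat per gram.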